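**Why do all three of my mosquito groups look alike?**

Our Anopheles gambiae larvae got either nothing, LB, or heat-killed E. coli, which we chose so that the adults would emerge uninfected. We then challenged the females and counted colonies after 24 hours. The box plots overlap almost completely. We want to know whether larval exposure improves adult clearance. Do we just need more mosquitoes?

**Accepted answer:** Flat results like these can arise when the larval stimulus disappears before adulthood. Dead E. coli gives practically no protection, but live cells or indigestible microspheres should remove more than half of the adult load. Before scaling up, make live E. coli your main arm, at roughly 34,000 colony-forming units per larva. Add a microsphere arm and retain your current three, since persistence is only the likely explanation and these contrasts probe it. Handle carryover by plating on tetracycline, with a sensitive strain for larvae and a resistant one for challenge.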